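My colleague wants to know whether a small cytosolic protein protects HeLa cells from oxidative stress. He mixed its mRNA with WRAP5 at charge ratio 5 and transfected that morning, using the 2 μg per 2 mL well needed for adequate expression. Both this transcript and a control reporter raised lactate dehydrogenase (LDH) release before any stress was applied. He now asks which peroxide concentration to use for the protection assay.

The particles were freshly mixed at a membrane-damaging dose, so delivery injury could obscure protection at any peroxide concentration. Since he needs this dose, he should store both assembled formulations at 4 °C for about a month, which may reduce leakage while retaining expression. Evidence is thin beyond a short reporter, so he must compare aged and fresh particles on one plate and one blot. If aged particles express adequately and bring background-subtracted LDH well below 20% of complete lysis, he should titrate peroxide using them, keeping test and control particles the same age.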